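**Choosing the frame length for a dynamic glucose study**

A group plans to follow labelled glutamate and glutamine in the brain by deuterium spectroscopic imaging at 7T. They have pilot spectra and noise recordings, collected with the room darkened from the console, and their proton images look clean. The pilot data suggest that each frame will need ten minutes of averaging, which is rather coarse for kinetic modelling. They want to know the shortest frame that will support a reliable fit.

Before fixing the frame length, isolate the magnet room lighting at its breaker, which may be in the technical room. Have facilities staff confirm that safety systems stay available. Dark lamps can have live drivers that add deuterium noise, and an on/off comparison misses anything present in both states.

Using a phantom, repeatedly record noise with lights on, switched off and isolated, keeping gain and bandwidth fixed. Divide the switched-off standard deviation by the isolated one to obtain R. If R repeatably exceeds 1, scan with the breaker off: frames then need 1/R² of the averaging for equal SNR. Otherwise, keep the pilot estimate.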